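When does a marker stop meaning what I think it means? CD115 is commonly read as "macrophage", yet in the resting mouse abdominal cavity it also sits on apparent dendritic cells. Count by that alone and one lineage gains what the other loses. A stain for RELMα separates the doubtful cells.

Then there's Atoh1-CreERT2, a genetic switch that picks out touch-sensitive Merkel cells in skin. In the mouth it can label mostly other cells, which also respond to pressure, so their signals look convincing. My lesson from both is that a label's exclusivity has to be earned in each setting.

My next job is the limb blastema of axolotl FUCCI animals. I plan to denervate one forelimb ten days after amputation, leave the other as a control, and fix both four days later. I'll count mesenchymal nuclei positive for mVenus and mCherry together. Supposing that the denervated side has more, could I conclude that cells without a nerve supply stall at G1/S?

Not yet. "Both colours" is my CD115, and I haven't earned it in blastema. This reporter can give two double-positive windows, the second at G2/M, possibly because the Cdt1 probe escapes destruction once replication ends. Like the pressure-sensitive bystanders, those cells would give a believable result, and I could put the stall at the wrong end of S phase. Other labs' findings are mixed, so I need my own check.

I'll give EdU until fixation, long enough to span G2 and M. Spinal cord's nine hours is only a starting guess. Leaving mitoses aside, I'll score unlabelled double positives as G1/S and labelled ones as G2/M. On both sides, mitoses should be labelled and mVenus-only nuclei essentially clear. Cells stuck in G2 since before the pulse would stay unlabelled too, so I'll also check that the unlabelled double positives have 2N rather than 4N DNA before claiming a stall.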